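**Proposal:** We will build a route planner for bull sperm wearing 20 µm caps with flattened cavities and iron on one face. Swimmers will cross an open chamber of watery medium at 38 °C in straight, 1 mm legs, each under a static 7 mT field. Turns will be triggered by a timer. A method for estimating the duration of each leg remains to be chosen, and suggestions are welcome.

**Review:** The control used for heading also restrains the base of the propeller. Where a propeller is flexible, its stroke depends on that restraint, so direction and speed cannot be assumed independent.

Here the aligning torque passes through the cap to the sperm's head. Timings taken from unguided cells, or from a simulation with an imposed beat, would probably be too long. A swimmer meant to turn after 1 mm could run on to about 1.6 mm.

The proposal should state that static fields of 5–10 mT can increase capped sperm speed by a factor of 1.6–1.7 while leaving beat frequency alone. Reduced yaw probably changes the waveform, although this has not been shown directly. Use 1.6 times field-free speed for the first draft only. Then calibrate this cap with and without 7 mT, recording for three seconds at about 500 frames per second and smoothing positions over 0.1 seconds. Because the tracks may corkscrew, set each timer to leg length divided by guided velocity along that leg.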